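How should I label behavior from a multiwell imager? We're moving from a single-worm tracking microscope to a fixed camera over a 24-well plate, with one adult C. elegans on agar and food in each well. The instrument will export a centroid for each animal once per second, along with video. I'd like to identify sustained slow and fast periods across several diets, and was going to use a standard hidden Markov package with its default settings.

Change the emissions if the package defaults to Gaussians. You will still have C. elegans centroids at one frame per second, and hands-on experience says Gaussians cut those into states just seconds long. Student's t, set up as below, gives bouts of a minute or two.

Let x contain asinh-transformed speed, acceleration magnitude and sideways acceleration, and let r flag reversals. For a state with mean μ, covariance C and reversal probability p, use three degrees of freedom:

P(x,r) ∝ pʳ(1−p)¹⁻ʳ |C|^(−1/2) (1+q)^(−3), with q = (x−μ)ᵀC⁻¹(x−μ).

Iterate forward-backward with C pooled across states and the switching probability held near 1/86,400 per frame. That number is a penalty, so it doesn't imply day-long bouts. After convergence, release both constraints for one pass.

Run a Gaussian version with matching settings, and play back a few wells at the switches. Real brief behaviors call for adjusting the penalty or adding states. If both versions flicker for no visible reason, inspect the tracking. If only the Gaussian one does, label all your plates with t.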